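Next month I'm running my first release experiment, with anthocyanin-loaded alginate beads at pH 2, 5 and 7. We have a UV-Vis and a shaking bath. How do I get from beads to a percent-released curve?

Measure the anthocyanin in the medium over time and divide by what the beads originally held. To get that total, dissolve a weighed portion in about 50 mM sodium citrate, acidify promptly, centrifuge and assay.

For release, start with 0.5 g of blotted beads in 25 mL of buffer, in triplicate, at 37 °C and 100 rpm in the dark. Use HCl/KCl for pH 2, acetate for pH 5 and phosphate for pH 7, remembering that phosphate itself breaks down calcium alginate. Withdraw 1 mL at 5, 15, 30, 60, 120, 240 and 360 minutes, replacing it with warm buffer.

Anthocyanin colour depends on pH, so bring every sample, including the total, to pH 1, wait 20 minutes and read at 520 nm. Calibrate with your extract treated identically, and blank with medium from empty beads.

Cumulative mass released is the current concentration, corrected for dilution, times vessel volume, plus the mass removed in earlier samples. Divide by the starting load, multiply by 100 and plot against time.

Run free extract at each pH too, since degradation at pH 7 can look like poor release. A quick pilot will show whether your bead mass gives absorbances between 0.1 and 1.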